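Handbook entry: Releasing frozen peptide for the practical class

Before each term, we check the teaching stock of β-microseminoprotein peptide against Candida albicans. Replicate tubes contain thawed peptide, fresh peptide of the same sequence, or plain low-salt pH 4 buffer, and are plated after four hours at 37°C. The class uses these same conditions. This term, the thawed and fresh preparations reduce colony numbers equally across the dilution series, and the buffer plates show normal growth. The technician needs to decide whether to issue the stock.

1. Confirm that the buffer plates are countable and the replicates agree, because every calculation depends on this baseline.

2. At each dose, compute percent killing as 100 × (1 − peptide colonies / buffer colonies). Take the pass mark from the fresh preparation, since potency varies between fragments.

3. Look for a shortfall in the thawed material. Frozen β-microseminoprotein peptides sometimes stop killing even in acidic buffer without added calcium, probably because they have bound traces of it. A weak lot would therefore need another test with equimolar EDTA, scored against EDTA alone, before anyone rejected it. This term's stock matches fresh peptide throughout the series, so it has no lost activity to recover.

4. Accept the ordinary buffer comparison and issue the stock. Chelator tubes could not change the decision, because the peptide already works under the conditions the students will use.

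5. Record the lot, date and doses, and mark it as passing in plain buffer. Check again next term, since the rate at which frozen stocks lose activity is unknown.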